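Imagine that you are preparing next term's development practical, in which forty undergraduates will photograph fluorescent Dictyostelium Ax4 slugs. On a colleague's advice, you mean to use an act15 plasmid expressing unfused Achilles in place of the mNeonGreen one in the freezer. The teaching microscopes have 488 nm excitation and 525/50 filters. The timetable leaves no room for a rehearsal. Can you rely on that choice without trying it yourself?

Yes, you can. Achilles stays bright in Ax4 slugs under that promoter, and your microscopes suit it. The freezer plasmid is the gamble, because unfused mNeonGreen can look fine in growing amoebae and then light up hardly any slug cells. That outcome differs from lab to lab, so anyone wanting to keep it should compare growing cells with about ten whole slugs at fixed settings, subtracting untransformed background. You have no time for that, so give the class Achilles.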